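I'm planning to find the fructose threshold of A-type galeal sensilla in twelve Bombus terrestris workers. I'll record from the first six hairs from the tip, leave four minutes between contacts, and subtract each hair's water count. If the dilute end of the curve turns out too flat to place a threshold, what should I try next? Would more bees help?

Most people would blame adaptation, but four minutes is enough rest. I'd look at the subtraction, which assumes that whatever happens in the blank also happens under treatment. When a control has activity that the treatment removes, small effects disappear. Cells lacking the enzyme EZH2, for instance, retain more methylation than cells given a dead copy, possibly through a substitute enzyme, so using them as zero hides weak variants.

Your inflated zero comes from hairs 4–6. They fire more to water than hairs 1–3, and those spikes can't be sorted from the main sugar neuron's. Even nonstimulating sugars shut this firing down above about 10 mM. If fructose does too, you'll subtract spikes that are no longer there and may set the threshold too high.

Neither extra bees nor an additive position term will cure that. Drop hairs 4–6 from the analysis and use 1–3 in every bee. Keep their counts separate, nest hair within bee, and report the lowest concentration exceeding water after multiplicity correction, along with the step below.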